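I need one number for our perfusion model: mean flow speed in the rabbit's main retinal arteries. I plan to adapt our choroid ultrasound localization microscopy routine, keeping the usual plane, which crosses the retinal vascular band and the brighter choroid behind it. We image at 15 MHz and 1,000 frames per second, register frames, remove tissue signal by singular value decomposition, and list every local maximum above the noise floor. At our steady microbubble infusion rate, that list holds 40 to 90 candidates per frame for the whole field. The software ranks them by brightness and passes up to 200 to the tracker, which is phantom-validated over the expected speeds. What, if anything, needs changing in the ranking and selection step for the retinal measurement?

The concern with ranking by brightness is that choroidal bubbles could displace dimmer retinal ones before tracking. That requires the list to exceed the limit. Here the whole field, choroid included, yields 40 to 90 candidates against 200 places, so even the busiest frame uses only 45% of the allowance. Every candidate reaches the tracker, whatever its rank. The count would have to more than double before any was dropped, and the same plane and steady infusion give no reason to expect that.

The choroid could also suppress retinal detections if the threshold were set relative to the brightest signal. However, the list includes every local maximum above the noise floor. A bubble below that floor, or removed by the tissue filter, is lost before ranking, and no reordering or regional quota would recover it.

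Passing every candidate could instead burden the tracker with ambiguous links. Assuming arterial speeds of 10 to 100 mm/s, a bubble moves 10 to 100 µm between frames, at most about one wavelength at 15 MHz. Even 90 candidates spread along just a centimetre of each of the two layers would average over 200 µm apart within a layer. Local crowding remains possible, but typical steps are shorter than that spacing, and the tracker is validated over the expected speeds. Tightening the selection would preferentially discard the dimmer retinal bubbles that the measurement needs.

Finally, choroidal tracks do not belong in the retinal mean, but assigning tracks to the main arteries is done by position and direction after tracking, and is unaffected by brightness rank.

Nothing in the ranking and selection step needs changing. I recommend keeping the brightness ranking and the 200-candidate limit and proceeding as planned.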